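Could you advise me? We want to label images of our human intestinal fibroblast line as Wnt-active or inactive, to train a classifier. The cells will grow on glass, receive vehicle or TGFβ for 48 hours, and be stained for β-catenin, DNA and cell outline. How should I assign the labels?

Your treatment may change the total amount of the protein whose location you want to read. Scores that respond to two things flatter whichever group has more of the irrelevant one. In neuroscience, scores meant to find excitatory connections also reward one neuron predicting another's silence, so unconnected pairs rank highly. Labelling by nuclear brightness could likewise teach your classifier to recognise abundance.

TGFβ can raise β-catenin throughout fibroblasts, including nuclear and dephosphorylated "active" pools, without activating canonical transcription. Use each cell's nuclear:cytoplasmic ratio, after subtracting secondary-only backgrounds. Add APC knockdown and non-targeting controls: knockdown raises the ratio, whereas TGFβ can lower it slightly. There is no established cutoff and labs' findings differ, so check each condition against AXIN2 expression before labelling.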